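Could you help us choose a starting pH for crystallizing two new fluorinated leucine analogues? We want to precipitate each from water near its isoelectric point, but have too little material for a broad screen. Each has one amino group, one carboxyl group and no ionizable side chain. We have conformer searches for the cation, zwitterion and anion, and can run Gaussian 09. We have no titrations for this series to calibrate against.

Your isoelectric point is the mean of two pKa values, so a bias shared by both survives the averaging. Routine IEF-PCM with UAKS cavities can overshoot by around two units, enough to misplace a narrow screen.

I would use D-PCM with explicit compensation for the electron density that escapes the cavity, which is particularly relevant to your zwitterions and anions. It usually cuts pKa error by something like half a unit to one unit, apparently by reducing that overshoot.

1. Optimize the best conformer of each charge state in water with IEF-PCM/6-31+G*, and calculate thermal corrections there. Include water and hydronium in this and the next step, because experimental substitutes may upset error cancellation.

2. Obtain final energies using `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`. Enter `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4` in the additional PCM input. Leave the cavity and basis alone, since the empirical radii probably work best near their calibration conditions.

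3. Look for the compensation and the cavitation, dispersion and repulsion terms in each log. This is your most important check, because D-PCM loses its advantage when compensation is missing.

4. Add the thermal corrections, then test water autoionization with pKw = ΔG/1.364 − 3.48. This setup should give about 15–16, although experiment gives 14.

5. Calculate ΔG for proton transfer to water from the cation, and then from the zwitterion. Convert each using pKa = ΔG/1.364 − 1.74. Throughout, use kcal/mol, 298 K and 1 M for all species.

6. Put leucine and a few other known amino acids through the workflow, examining signed errors separately for the two groups. The evidence for these settings is limited and may not extend to fluorinated compounds.

7. Centre your screen on pI = (pKa1 + pKa2)/2.

The individual constants will still be uncertain by one to two units. Spend your material on that central pH and on points about one and a half units to either side.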